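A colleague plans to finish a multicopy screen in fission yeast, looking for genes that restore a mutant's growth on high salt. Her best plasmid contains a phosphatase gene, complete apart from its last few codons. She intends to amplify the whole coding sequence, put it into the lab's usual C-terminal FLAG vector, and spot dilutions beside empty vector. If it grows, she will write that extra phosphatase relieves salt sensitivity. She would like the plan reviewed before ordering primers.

The plan needs one more construct, because neither plasmid encodes the wild-type protein. The library clone may gain vector-encoded residues, and the subclone gains FLAG. In budding yeast, either a vector tail or a Myc tag turns the kinase Sgv1 into a suppressor of histone H3K36R on caffeine, although the normal gene fails. That is reason to check a fission yeast phosphatase, since agreement between two altered proteins could be a false confirmation.

She should clone the full-length, untagged gene, with its native promoter and 3′ UTR, into the library vector. It belongs on the same salt plates as empty vector, the library plasmid and the FLAG version. She should also sequence both insert junctions, translate the interrupted frame to its first stop, and record the residues lost and gained.

The truncation alone does not discredit the hit, and comparable rescue by the intact gene would support her claim. Failure would leave a candidate worth pursuing as an altered allele. I recommend adding the untagged clone to this primer order and letting it decide the wording.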